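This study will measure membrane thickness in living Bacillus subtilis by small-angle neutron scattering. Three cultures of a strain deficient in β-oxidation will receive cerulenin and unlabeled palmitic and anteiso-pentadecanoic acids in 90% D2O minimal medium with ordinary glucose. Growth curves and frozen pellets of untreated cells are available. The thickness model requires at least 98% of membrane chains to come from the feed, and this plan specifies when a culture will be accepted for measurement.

Acceptance will depend on measured composition. Neither healthy growth nor calculated dilution will qualify a culture. Although two 1:20 passages nominally leave 0.25% of the starting chains, that estimate omits anything synthesized after the drug is added.

We will first titrate the cerulenin batch around 50 µg/mL to find a concentration at which growth occurs only with fatty acids. Solutions will be made fresh and added just ahead of the inoculum. Cells will be adapted to D2O in stages, then given both acids at 8 mg/L each with 10 g/L fatty-acid-free serum albumin.

Cultures will be diluted 1:20 on reaching an OD600 of 0.8–1.0. We will reserve time and medium for five to eight passages, about 22–35 doublings, to cover both clearance and adaptation. This allowance has a slender evidence base and implies nothing about the residue at any given passage.

Every passage will include a parallel culture with cerulenin and no fatty acids. Growth in it will be scored as inhibitor failure. A negative control result will not be taken to mean zero synthesis.

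Every passage will also undergo GC/MS of fatty acid methyl esters, with the untreated pellets as references. We will sum the iso-branched chains, anteiso-17:0 and all other cell-made chains. These include partly deuterated versions of the supplied acids, recognized by their broad, early peaks and heavier ions. Passaging will continue until this sum is below 2% of total chains, even if that takes more than eight passages. If the sum stops declining, the inhibitor will be titrated again.

The harvested cells will be analyzed separately. Their measured chain abundances will weight the labeling in the scattering model, because incorporation need not follow the feed ratio.

Any culture harvested early without analysis will be reported by passage number as possibly containing an unknown amount of native fatty acids. It will be assigned no purity value.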